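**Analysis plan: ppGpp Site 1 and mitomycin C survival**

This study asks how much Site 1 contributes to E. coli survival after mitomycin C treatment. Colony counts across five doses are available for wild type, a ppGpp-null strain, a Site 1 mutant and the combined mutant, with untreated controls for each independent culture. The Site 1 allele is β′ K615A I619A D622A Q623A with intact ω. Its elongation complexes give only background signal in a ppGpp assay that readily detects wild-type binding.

**Basis for interpretation.** Survival can understate this site's role when an allele leaves the guanine pocket largely intact, as β′ R362A R417A K615A with ωΔ2–5 does. Our allele removes guanine recognition, and its elongation complexes have lost binding. We will therefore treat the site as inactive and make the standard comparison.

**Calculation.** For each culture, we will divide treated by untreated colony-forming units and take the base-ten logarithm. We will model these values by genotype, dose and their interaction, with culture as a random effect. Differences between strains will be reported with 95% confidence intervals. Plates without colonies will be treated as below the detection limit.

**Conclusions.** If the null is sensitive, similar sensitivity in the Site 1 mutant will support a major role, provided the combined mutant is no worse than the null at doses with measurable survival. Survival near wild type will be accepted as evidence of a small role. Site 1's importance for mitomycin C is not established, so we assume neither outcome.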